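A cell biologist would naturally assume that a stain for unpolymerized actin shows just that. But the probe, fluorescent DNase I, also lights up filament ends and mitochondria, probably inflating readings at the centre of a neuron's growing tip. A measurement that responds to several things overreports the one on its label.

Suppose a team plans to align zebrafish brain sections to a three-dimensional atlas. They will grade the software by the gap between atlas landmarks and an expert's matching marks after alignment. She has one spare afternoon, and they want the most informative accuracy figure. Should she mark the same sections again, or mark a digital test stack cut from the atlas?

The gap responds to her mistakes as the stain responds to mitochondria, so good software could look poor. In mouse brain, limited evidence puts expert error at several times the algorithm's. For zebrafish that is only a suspicion, and a second pass cannot settle it, since she may faithfully repeat her mistakes.

The digital stack is the better choice because its right answers are knowable. The team should match their real cutting angle and spacing, distort each slice realistically and record every change. Expert and software then tackle it independently, without that record. Scoring both should show which dominates. The paper should give annotator, algorithm and combined errors separately, acknowledging that software finds simulations easier than tissue.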